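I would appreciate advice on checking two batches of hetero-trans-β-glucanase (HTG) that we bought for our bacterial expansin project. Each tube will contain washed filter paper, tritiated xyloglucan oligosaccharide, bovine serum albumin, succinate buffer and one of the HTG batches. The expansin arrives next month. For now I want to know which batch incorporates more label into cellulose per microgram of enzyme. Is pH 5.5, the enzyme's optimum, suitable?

Yes, use pH 5.5. That pH causes trouble when the quantity sought is expansin's stimulation of HTG, which almost vanishes there and is much clearer at 4.5. Your tubes contain no expansin, and you are measuring HTG itself, so its optimum is the right choice.

Run both batches in triplicate with the same amount of albumin, staying within the linear range. Wash away unattached label, count the paper and subtract inactive-enzyme blanks. Divide by incubation time and micrograms of enzyme, and compare the batches directly.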